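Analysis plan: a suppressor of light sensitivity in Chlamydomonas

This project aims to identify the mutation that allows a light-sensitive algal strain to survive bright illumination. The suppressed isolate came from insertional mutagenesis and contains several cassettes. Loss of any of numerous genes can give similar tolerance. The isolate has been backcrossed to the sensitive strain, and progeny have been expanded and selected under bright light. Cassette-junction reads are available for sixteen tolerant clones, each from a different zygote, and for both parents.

We will retain insertions present in at least fourteen clones and investigate the clones that lack them. Bright light selects any new suppressor, and many genes can mutate to provide one. As with CMS-S maize, where selection through pollen brings in new fertility restorers, a descendant may have the phenotype without the mutation being sought. Greater read depth would not help.

1. We will calculate the cost of demanding complete agreement as 1 − (1 − e)^n, for n clones and an independent exception rate e. At a provisional e = 0.05, sixteen clones would lose the causal insertion more than half the time.

2. We will allow the smallest number of absences whose cumulative binomial probability exceeds 95%. Here that is two, which admits about 0.2% of unlinked insertions. We have no measured rate for this alga, so we will revise e during genotyping and put the sensitive parent through the same selection. If new suppressors prove very rare, a stricter cutoff will be justified.

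3. We will check culture records and count absences among subclones of one lineage as one possible event. Candidates will be ranked by agreement, and near misses will stay listed even if perfect matches appear.

4. We will genotype more progeny and verify tolerant noncarriers by PCR. Each will be crossed to a carrier of opposite mating type, with offspring raised in dim light before scoring. An unlinked second suppressor should give about one quarter sensitive offspring, and that exception will not count against the candidate. Essentially no sensitive offspring would indicate the same or a nearby locus and would count against it.

5. We will separate linked insertions by scoring recombinants raised without light selection.

6. We will accept a gene when independent disruptions also confer tolerance. An insertion in the 5′ untranslated region that has no effect will be treated as inconclusive, because it may leave the gene functional.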